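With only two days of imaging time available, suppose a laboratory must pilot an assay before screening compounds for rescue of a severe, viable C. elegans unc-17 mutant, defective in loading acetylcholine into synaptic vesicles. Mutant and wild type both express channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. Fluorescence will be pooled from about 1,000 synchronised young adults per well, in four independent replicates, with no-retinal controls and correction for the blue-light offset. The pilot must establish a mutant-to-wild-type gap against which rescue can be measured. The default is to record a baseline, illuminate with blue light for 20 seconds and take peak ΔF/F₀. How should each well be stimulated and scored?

The pilot needs a score that separates the strains because of vesicle loading. No-retinal controls and offset correction cover direct light artefacts, while pooling 1,000 animals averages out individual variation. Smaller mutants will give less fluorescence, but dividing by baseline largely cancels that.

The harder issue is whether peak muscle calcium reports acetylcholine release equally in both strains. Strong stimulation may push wild-type muscle or RCaMP towards its ceiling, concealing surplus release. Chronically deprived mutant muscle may be more responsive to acetylcholine, and lower resting calcium would also inflate its ΔF/F₀. A severe mutant could therefore produce a surprisingly normal peak.

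Timing adds to this risk. The peak probably draws on vesicles that had the whole preceding rest to fill, when slow transport matters least. Under sustained stimulation, recycled vesicles must be refilled quickly, so the mutant response should fade faster. A peak score discards that decline, and 20 seconds may end before it develops. Channelrhodopsin desensitisation and bleaching will also cause fading, but both strains carry the same proteins and receive the same light, so wild type provides the reference.

The mutant peak might still prove low, but two days leave little room to discover otherwise and start again. Longer illumination costs little and contains the default measurement within its first 20 seconds.

I recommend recording a baseline, then illuminating each well once for about two minutes, a starting estimate, while recording throughout. Score the mean corrected ΔF/F₀ over the final 30 seconds relative to the early peak, which reduces the influence of differing response amplitudes. Retain both values separately, because a weak peak makes the ratio unstable and a compound that merely lowers it could mimic rescue. Proceed to screening if this sustained response separates the strains across the four replicates.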